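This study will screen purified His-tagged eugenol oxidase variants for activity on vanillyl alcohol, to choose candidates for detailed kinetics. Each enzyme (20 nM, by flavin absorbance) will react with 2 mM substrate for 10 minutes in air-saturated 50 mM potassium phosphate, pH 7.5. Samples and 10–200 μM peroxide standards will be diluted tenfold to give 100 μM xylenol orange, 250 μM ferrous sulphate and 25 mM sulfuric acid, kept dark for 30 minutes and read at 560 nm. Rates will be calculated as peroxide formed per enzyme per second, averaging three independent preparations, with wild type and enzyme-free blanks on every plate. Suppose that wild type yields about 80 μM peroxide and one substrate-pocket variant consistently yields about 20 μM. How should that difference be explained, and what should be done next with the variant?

I'll start by converting the readings. With 20 nM enzyme over 600 seconds, 80 μM peroxide corresponds to about 6.7 per second and 20 μM to about 1.7 per second. Both readings lie within the standards, and dilution into acid should stop the reaction.

My first concern is whether the colour faithfully reports turnover. Peroxide oxidises ferrous iron, and xylenol orange detects the ferric product, so a phenol could alter the yield by reducing or binding iron or intercepting radicals. Yet both reactions carry almost the same vanillyl alcohol into the reagent, about 190–200 μM. Any resulting change in response should be largely shared, shifting absolute rates more than their ratio. Vanillin differs, but at only about 8 versus 2 μM after dilution, I can't see it plausibly creating a fourfold gap. Adding 2 mM substrate to a set of standards would check the absolute scale.

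Next I wonder whether a single endpoint hides curvature. Wild type consumes only 4% of the substrate, but about a third of the roughly 250 μM dissolved oxygen. Oxygen depletion or product inhibition would slow the faster enzyme more, so they would slightly understate the difference. The variant could instead lose activity during the ten minutes, which an endpoint cannot exclude, although that would still be a real defect of the protein. Normalising to flavin already accounts for most differences in cofactor loading.

I would therefore read this as a real loss of activity, with the variant averaging about a quarter of wild-type turnover under these conditions, most likely because the substitution impairs substrate binding, positioning or catalysis. One substrate concentration cannot distinguish a lower kcat from a much higher Km. I would take it forward as a reduced-activity variant, following vanillin formation continuously near 340 nm across a range of substrate concentrations alongside wild type. That will give apparent kcat and Km, and the progress curves will reveal any inactivation.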